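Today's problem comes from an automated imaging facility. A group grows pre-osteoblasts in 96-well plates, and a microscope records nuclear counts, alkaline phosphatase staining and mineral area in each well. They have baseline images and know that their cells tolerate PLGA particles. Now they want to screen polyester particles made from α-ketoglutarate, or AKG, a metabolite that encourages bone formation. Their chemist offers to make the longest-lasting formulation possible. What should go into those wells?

Ask what else the cell receives. Hydrolysis frees one diol for every AKG, and pre-osteoblasts readily swallow these particles. They barely take up comparable PLGA, so tolerating PLGA tells you little.

If you design for longevity, you will reach for 1,10-decanediol, and those particles suppress alkaline phosphatase and heighten cytokine expression in stimulated macrophages. Use 1,8-octanediol and the particles promote differentiation while leaving those cytokines nearly alone. Diol toxicity is probably part of the reason. So your biggest decision is to pick the diol your cells tolerate.

First, melt equal masses of AKG and octanediol, which is equimolar. Stir without catalyst for 36 hours at 120 °C under vacuum, expecting about 11–12 kDa. For more activity, include 6 kDa polyethylene glycol, or PEG, at the same mass as AKG. Check the proton NMR peak near 3.65 ppm and aim for about 13% by weight, because too much makes the polymer dissolve in water. PEG will only soften decanediol's harm.

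Second, precipitate the plain polymer from dichloromethane into methanol, or the PEG version from methanol into water.

Third, emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenizing gives about 1 µm. Two minutes of probe sonication gives more potent particles, roughly a tenth that size.

Fourth, titrate each size. Starting points in 24-well plates are 60 µg for large particles and 20–30 µg for small ones, so scale down for these wells.

Finally, demand more alkaline phosphatase and mineral than in untreated, diol-only and size-matched PLGA wells, and test macrophages with and without lipopolysaccharide. Dividing µg/mL by 256 gives the maximum octanediol in mM, but exposure inside cells may be higher. Our knowledge rests on two diols, and faster release from smaller particles is an inference, so measure release too.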